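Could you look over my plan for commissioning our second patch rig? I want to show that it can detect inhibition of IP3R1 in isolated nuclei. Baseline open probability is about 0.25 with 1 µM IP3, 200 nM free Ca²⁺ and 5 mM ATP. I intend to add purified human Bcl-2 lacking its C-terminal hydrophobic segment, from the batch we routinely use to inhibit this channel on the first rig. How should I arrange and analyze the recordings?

Your protein is suitable, and an ordinary vehicle comparison will do. A deleted anchor becomes a concern when the shortened protein has never been shown to work in the assay. Bcl-xL, for example, can lose its inhibition of IP3R1 when truncated, so it calls for full-length material with a verified tail. You are using purified Bcl-2, which inhibits in nuclear patches without its anchor, and this batch already does that job for you. There is no reason to make a new construct.

1. Thaw a fresh aliquot and use the concentration and delivery method established on the first rig.
2. Keep your present solutions, since that submaximal baseline leaves inhibition easy to see.
3. Interleave protein recordings with matched storage buffer across several nuclear preparations.
4. Determine the number of channels in each patch and calculate open probability with fixed detection settings, preferably blind to treatment.
5. Treat each patch as one observation, and report the difference with a confidence interval.

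A reduction comparable to the one you normally see means the rig passes this check.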